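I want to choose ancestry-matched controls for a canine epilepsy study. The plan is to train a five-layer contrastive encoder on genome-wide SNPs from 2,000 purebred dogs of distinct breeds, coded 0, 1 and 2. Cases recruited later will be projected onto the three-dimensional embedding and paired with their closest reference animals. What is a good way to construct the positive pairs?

You are choosing which differences the model must learn to overlook, so ask whether it can see where you have interfered. If corruption only leaves obvious holes, everything between the holes still identifies the original exactly. The model can probably succeed by recognising that one record. If any value might be false, it probably has to rely on broad patterns that similar records share.

For you, the tempting choice is masking, since it never falsifies a genotype. But a new case differs from suitable controls by carrying different alleles, which masked copies never do. Whatever the true mechanism, expect around four times as many new dogs in the wrong clade as with allele flipping, although that figure rests on narrow evidence. The resulting mismatches could let ancestry differences pass for epilepsy associations.

Build the pairs mainly by flipping. Each time you make a view, pick a probability uniformly from roughly 0 to 0.99, and use it to move genotypes by one allele, sending 0 and 2 to 1, and 1 to either 0 or 2 at random. Such rates are biologically absurd, yet they work. Then mask at a separately drawn rate and one-hot encode four states, including missing. Don't try to replace the flipping with extra masking, which leaves the gap open.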